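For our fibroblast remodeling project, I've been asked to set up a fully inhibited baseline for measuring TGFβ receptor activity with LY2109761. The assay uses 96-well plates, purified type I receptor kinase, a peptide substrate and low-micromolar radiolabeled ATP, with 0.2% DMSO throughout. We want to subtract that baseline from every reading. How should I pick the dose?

The usual worry is that ATP will outcompete the inhibitor, but we're using very little ATP.

I'm more interested in the subtraction, which credits everything a blocker changes to its named target. That goes wrong when a second drug-sensitive process feeds the same signal. Our fibroblast gels have one. There, LY2109761 suppresses remodeling near 2 µM but switches it on through MEK–ERK at 20 µM, even without TGFβ, while SMAD and viability look just as intended. Gels therefore need a remodeling titration and inhibitor-only wells.

Could that happen here? It requires a cell's signaling machinery, and these wells contain one purified kinase. There is no MEK or ERK to activate, and nothing else to label the peptide. A generous dose is the right choice. I'll use 20 µM, keep the DMSO matched, and subtract those wells as background in the ordinary way.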